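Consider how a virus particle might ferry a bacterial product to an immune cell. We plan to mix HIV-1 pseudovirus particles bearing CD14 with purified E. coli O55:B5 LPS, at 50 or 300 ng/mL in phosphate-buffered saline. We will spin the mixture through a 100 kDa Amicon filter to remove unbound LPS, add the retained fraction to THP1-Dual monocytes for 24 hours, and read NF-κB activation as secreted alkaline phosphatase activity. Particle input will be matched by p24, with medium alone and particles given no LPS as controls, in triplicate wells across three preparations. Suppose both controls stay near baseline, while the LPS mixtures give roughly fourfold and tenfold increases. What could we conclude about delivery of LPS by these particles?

The inference depends on the filter separating particle-bound LPS from free LPS. An LPS monomer of roughly 10–20 kDa looks small enough to pass a 100 kDa membrane, but LPS is amphipathic and forms aggregates of hundreds to thousands of kilodaltons in water. Phosphate-buffered saline contains no detergent to disperse them, and its salt screens the charges that oppose aggregation. Ultrafiltration is used to remove endotoxin from solutions for this very reason. Much of the unbound LPS should therefore stay with the particles and be concentrated alongside them.

Very little carryover would be enough. THP-1 reporter cells typically respond to LPS at around nanogram per millilitre levels, helped by LPS-binding protein and soluble CD14 in serum. As a rough illustration, retaining only a tenth of the input, restoring the volume and diluting tenfold into the wells would still give 0.5 or 3 ng/mL. Actual retention is probably higher. Adsorption to the membrane and plastic will remove some LPS, but cannot be relied on to clear it. Free LPS could thus produce both the fourfold and tenfold responses. Neither control would reveal this, since neither contains LPS, and matching p24 does not address it.

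The results would show that the retained fraction contains stimulatory LPS, but would not establish that the particles delivered it. LPS without particles should be taken through the same filtration at both doses, and will probably activate the cells substantially. Matched particles lacking CD14, and CD14-bearing particles treated with a blocking antibody, should also be tested. A better separation is immunocapture through another particle surface protein, followed by washing, or a density gradient, with an LPS-only sample confirming clearance in either case. Activity that follows the particles, depends on their CD14 and exceeds that background would support delivery.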